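Proton currents in monocytic suppressor cells from mouse tumours are so tiny that electrical leak distorts the voltage at which they reverse. Standard size and reversal requirements would probably reject many valid recordings, so identity is better tested with pH changes and a blocker.

In flies, excising a mobile DNA element can abolish a protein yet leave a normal-sized PCR band, possibly through a distant lesion. Antibody staining catches what sizing misses. Both standard screens overlook real cases that depart from the expected form.

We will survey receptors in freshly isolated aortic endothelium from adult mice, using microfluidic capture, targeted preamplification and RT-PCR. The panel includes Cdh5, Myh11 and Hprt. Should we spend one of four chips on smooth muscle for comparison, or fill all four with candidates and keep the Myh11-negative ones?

The second option lets one expectation veto a cell, so losses fall on whichever class breaks it.

| Case | Requirement | Casualty |
|---|---|---|
| Currents | Ideal reversal | Small cells |
| Flies | Altered band | Subtle mutants |
| Aorta | No Myh11 | Potentially all endothelium |

The mechanisms differ, and the aortic one is unknown, but sparse evidence shows that every endothelial cell can carry low Myh11.

Run the muscle chip and judge by level. Start with a cutoff halfway between the populations' median Myh11 Ct values, if a clear gap lies there. Keep Cdh5-positive cells that amplify later or not at all. Verify that endothelial Gpr116 and Eltd1 are generally present, and muscle Lgr6 and Mrgprf low or absent.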